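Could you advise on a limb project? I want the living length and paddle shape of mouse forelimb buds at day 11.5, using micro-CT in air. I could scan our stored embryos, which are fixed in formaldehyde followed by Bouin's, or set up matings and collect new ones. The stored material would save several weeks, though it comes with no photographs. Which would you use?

Collect new embryos and photograph the buds before they touch fixative. Without that reference, you cannot tell how closely a scan reflects life.

My concern comes from day 10.5 mouse heads, which can lose about a quarter of their linear size in formaldehyde followed by Bouin's, and change shape as well. Limb buds are also soft, so treat this as a risk, bearing in mind that labs disagree even about heads.

I would first try 4% formaldehyde with 5% glutaraldehyde in phosphate-buffered saline at 4°C overnight, followed by an hour of iothalamate meglumine at room temperature. In heads, glutaraldehyde mixtures cause far less shrinkage, and this one limits distortion in air without eliminating it.

Track six to ten embryos, imaging them submerged with a scale at dissection, after each solution and after scanning. Reposition a few for repeat pictures to gauge error. If length falls by a consistent proportion, try dividing by the fraction retained. Examine paddle shape separately, and if it changes appreciably, try a supported mount and gentler handling, then retest. Keep the stored embryos for scoring missing structures.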